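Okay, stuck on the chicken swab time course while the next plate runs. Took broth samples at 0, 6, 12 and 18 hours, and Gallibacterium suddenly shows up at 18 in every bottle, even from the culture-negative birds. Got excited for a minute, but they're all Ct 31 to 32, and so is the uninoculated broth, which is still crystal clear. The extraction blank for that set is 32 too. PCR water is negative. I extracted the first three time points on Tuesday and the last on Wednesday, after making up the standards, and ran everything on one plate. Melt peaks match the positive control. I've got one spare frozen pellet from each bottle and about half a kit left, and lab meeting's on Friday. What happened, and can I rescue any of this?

Wednesday's extractions were almost certainly contaminated, most likely by the standards you'd just made. The blank and clear broth match the samples, while the negative water argues against the master mix. The melt peaks can't help, because stray standard gives the same product. Those 18-hour results are unusable, but 0 to 12 hours stand if Tuesday's controls passed.

Keep the pellets frozen for now. Clean the bench, racks and pipette exteriors with fresh 10% bleach, then water. Using filter tips, away from the standards, extract two or three blanks with the remaining kit, and test the elution buffer directly. If these are clean, extract the spares, assuming they're from 18 hours, with blanks interspersed. If not, borrow an unopened kit. Treat the running plate as suspect too if it uses Wednesday's extracts.

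Expect the repeat may be negative, since substantial growth should have come up well before Ct 31. If culture-positive birds stay negative, test a 1:10 dilution and a spiked extract for inhibition, then check that a known Gallibacterium strain grows in that broth and is detected after extraction.

On Friday, show the 18-hour values beside the blanks, labelled as contaminated, with the repeat if it's ready. In future, make standards last, in a separate area with their own pipettes.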